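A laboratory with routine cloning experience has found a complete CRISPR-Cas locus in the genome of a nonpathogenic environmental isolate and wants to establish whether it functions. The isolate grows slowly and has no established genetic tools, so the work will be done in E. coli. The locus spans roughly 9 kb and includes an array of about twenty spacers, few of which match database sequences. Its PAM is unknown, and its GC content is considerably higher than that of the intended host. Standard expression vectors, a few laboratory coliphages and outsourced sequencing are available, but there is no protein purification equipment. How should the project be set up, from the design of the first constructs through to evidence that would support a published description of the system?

I would express the locus from inducible E. coli promoters, find the PAM with a plasmid library, and then test interference against plasmids and phage. None of this requires purified protein.

First assign the subtype with CRISPRCasTyper, predict array orientation, and look for a tracrRNA if it is type II. Type III or VI systems need transcribed targets. Clone the effector genes into a low-copy vector, leaving out cas1 and cas2 initially, and put a repeat-spacer-repeat unit on a compatible plasmid. Native promoters may fail, and GC-rich genes can translate poorly, so I would order recoded genes with individual ribosome binding sites if affordable. Otherwise, amplify with a GC-tolerant polymerase and 3 to 5% DMSO. BL21-AI suits T7 constructs and lacks its own cas genes.

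Flanks of the few database matches may hint at the PAM. To determine it, place seven randomized bases beside a protospacer, on the side expected for the subtype, and collect several hundred thousand clones. Transform induced targeting and nontargeting cells in triplicate, maintain that coverage, and send amplicons for deep sequencing. Depleted motifs are your candidates.

Validate these individually by transformation efficiency against empty vector and an escape-mutant target. Look for a drop of a hundredfold or more, although any reproducible, target-specific drop counts as activity. Then design three or four spacers against lambda vir or another phage with unmodified DNA, and measure efficiency of plating.

If nothing happens, try 25 to 30 °C and a range of induction levels, then check crRNA processing by small RNA sequencing and protein expression by western blot. Cell-free expression or a Pseudomonas or Streptomyces host, whichever is closer to the isolate, is the fallback.

For publication, show that interference depends on the spacer, PAM, each effector gene and the nuclease active site, with complementation and three biological replicates. Test the mutants by transformation before calling a gene essential, since plaque assays may miss residual interference. Add mapped crRNA ends and a phylogenetic comparison. RNA sequencing of the isolate can show native expression without genetic tools, although your functional claim remains activity in E. coli. Spacer acquisition can be a separate study.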